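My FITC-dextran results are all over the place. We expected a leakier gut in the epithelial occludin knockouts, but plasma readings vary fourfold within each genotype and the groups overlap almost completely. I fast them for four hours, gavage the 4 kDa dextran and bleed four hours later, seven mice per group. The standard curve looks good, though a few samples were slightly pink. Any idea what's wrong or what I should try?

My best bet is that assay noise is sitting on top of little or no real difference. Occludin-deficient mice generally have a near-normal baseline gut barrier, so overlap may be the correct result.

The fourfold spread most likely comes from timing. By four hours, plasma levels are past their peak and depend heavily on transit and clearance. Bleed at one hour for small intestinal permeability, staggering mice so the interval is exact. Fast at the same time of day in clean cages without bedding, and dose by weight, typically 600 mg/kg from one light-protected batch.

Next comes hemolysis, since hemoglobin absorbs light at fluorescein's wavelengths. Collect free-flowing blood, spin promptly, dilute plasma 1:5 in PBS and make standards in equally diluted plasma from undosed mice. Also record any reflux or gavage trauma, and exclude those animals by a preset rule.

To separate these, check whether the pink samples are your outliers, then spike pink and clear plasma with the same amount of dextran. Equal recovery points toward timing or dosing.

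Run the next batch with littermates and a positive control, such as a few DSS-treated mice bled at four hours. If those stand out and the genotypes still overlap, try Ussing chambers or a challenge. With TNF, expect that knockouts may leak less, because occludin helps mediate that response.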